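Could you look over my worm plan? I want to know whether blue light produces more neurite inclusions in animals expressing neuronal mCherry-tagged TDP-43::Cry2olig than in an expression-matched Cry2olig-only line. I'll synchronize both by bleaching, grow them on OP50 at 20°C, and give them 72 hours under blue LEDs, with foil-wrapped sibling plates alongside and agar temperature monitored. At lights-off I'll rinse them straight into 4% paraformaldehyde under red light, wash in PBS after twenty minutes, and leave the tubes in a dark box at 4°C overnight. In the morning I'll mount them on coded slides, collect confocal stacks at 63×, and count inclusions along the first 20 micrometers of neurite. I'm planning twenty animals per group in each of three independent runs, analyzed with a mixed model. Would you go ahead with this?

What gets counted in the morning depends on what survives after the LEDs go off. Do the neurons spend any appreciable time alive in darkness? A small amount of experimental data on this fusion suggests that living worms can lose their inclusions in around twelve hours, although results differ between laboratories and the timing should be checked before any live follow-up. Here the worms enter 4% paraformaldehyde at lights-off, so the inclusions are crosslinked in place before the overnight wait begins.

The counts will therefore support a comparison of inclusion numbers at the end of 72 hours of illumination. Wrapped siblings supply each line's baseline, agar monitoring covers heating, and the expression-matched control shows what Cry2olig does alone. A larger light-dependent increase in the fusion line would indicate that TDP-43 promotes neurite inclusions under these conditions. It would not show that they are permanent, insoluble or harmful, but the question requires none of those claims.

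The experiment should go ahead unchanged, with twenty minutes of fixation, overnight storage at 4°C and coded imaging in the morning, using twenty animals per group in each of three runs and the planned mixed model.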